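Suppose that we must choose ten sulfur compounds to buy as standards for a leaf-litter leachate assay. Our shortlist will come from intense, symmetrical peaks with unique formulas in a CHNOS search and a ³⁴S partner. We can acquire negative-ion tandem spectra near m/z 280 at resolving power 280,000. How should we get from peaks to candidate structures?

The shortlist accepts a signal because it appears where an expected species should. Yet a location can have several tenants, whose combined signal goes to the familiar one. On blots of HeLa extracts, an antibody against RUFY1 gives a band at exactly the size of that protein's short form, but the band persists when RUFY1 is depleted.

Our peaks span about 1 mDa, and there are indications that CHOS peaks in particular can include P-, Cl- or F-containing ions. The ³⁴S partner supports sulfur without excluding them. We might thus buy a standard for a minor contributor.

Test the formulas before drawing structures. Recalibrate on CO₂ and H₂O losses, keep unassigned fragments, and match measured precursor-minus-product differences within ±0.2 mDa to a library including phosphorus and halogen losses. Reassign any peak where these recur above decoy rates, and look for ³⁷Cl at +1.9970 Da if chlorine is implicated. Then apply the subformula filter, and choose standards from the precursors that remain consistent.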